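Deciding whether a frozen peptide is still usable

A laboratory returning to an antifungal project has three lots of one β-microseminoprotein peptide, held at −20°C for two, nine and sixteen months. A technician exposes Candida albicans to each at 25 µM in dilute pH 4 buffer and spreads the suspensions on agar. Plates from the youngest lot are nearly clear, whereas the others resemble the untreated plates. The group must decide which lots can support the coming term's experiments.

Crowded plates do not establish that a peptide is spoiled. Calcium binds β-microseminoprotein peptides and blocks killing, and leaving it out of the buffer does not remove what they already carry. The deciding test is whether the lot kills in the presence of EDTA.

Dispense about 10,000 cells per tube in low-salt buffer at pH 4. Keeping volume and pH constant, prepare these conditions in replicate:

- Tube A receives only buffer.
- Tube B receives 25 µM EDTA.
- Tube C receives 25 µM peptide.
- Tube D receives peptide premixed with EDTA, each at 25 µM.

A and B can serve all three lots. Add a positive control of known active peptide with EDTA. Incubate for four hours at 37°C, plate, and count.

Percent killing as stored is 100 × (1 − C/A). Recoverable killing is 100 × (1 − D/B). Tube B is essential because EDTA can inhibit fungi in its own right. Fragments differ in potency, so take the acceptance threshold from fresh peptide of identical sequence.

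A lot that meets the threshold on either measure is kept, with any need for EDTA marked on the vial. A lot that misses both is tried with 50 µM EDTA against a 50 µM EDTA control. Disposal is warranted only after repeated failure in runs where the positive control kills and the chelator alone does not. For experiments that must be free of chelator, tube C determines suitability.

To examine the cause of a rescue, supplement one extra tube D with 0.5 mM calcium chloride and another with 0.5 mM magnesium chloride. Killing should disappear only with calcium.

Although calcium inhibition is well established, its role in storage losses is inferred. Neither the speed of loss nor the extent of recovery is known, and degraded peptide cannot be rescued. Each lot must therefore be tested, whatever its age.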